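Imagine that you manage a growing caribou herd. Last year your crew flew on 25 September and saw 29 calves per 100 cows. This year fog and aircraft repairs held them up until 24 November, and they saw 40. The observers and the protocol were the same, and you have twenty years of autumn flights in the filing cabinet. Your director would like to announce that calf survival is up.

Estimate the date effect before announcing anything. Regress your old ratios from growth years on day of year and year, multiply the daily slope by sixty, and subtract that from forty. Then repeat with both confidence limits, allowing for sampling error too.

Why bother, when waiting only gives calves longer to die? Because observed ratios can climb anyway, perhaps as mothers rejoin visible groups, though that explanation is untested. Two months might add anywhere from nothing to roughly twenty calves per hundred cows. If your own range covers the eleven you gained, you haven't established better survival.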